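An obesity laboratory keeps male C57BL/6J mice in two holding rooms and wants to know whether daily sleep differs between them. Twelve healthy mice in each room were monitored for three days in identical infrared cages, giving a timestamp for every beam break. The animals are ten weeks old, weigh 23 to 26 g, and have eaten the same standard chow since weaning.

Score every gap of at least 40 seconds between beam breaks as sleep. Waking mice usually interrupt beams frequently, whereas sleeping mice leave long gaps. Daily sleep is therefore approximately the summed duration of qualifying gaps divided by days recorded.

That link fails in diet-induced obesity, where cutoffs from 20 to 50 seconds can hide extra sleep, and a recent diet change can shift sleep independently of movement. Those cases need EEG/EMG. Both rooms hold lean mice on unchanged chow, so calculate one value per mouse and compare the room means.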